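Bright specks inside neurons, before any drug goes on: these are tagged neurotensin receptors, pulled in from the surface of cells in a fresh brain slice. Cutting probably releases the native peptide, and the drug's apparent effect shrinks accordingly.

My other reading concerns human UDP-glucose dehydrogenase, which picks up an inhibitor mimic from the bacteria that make it and keeps it through dialysis. Its seemingly natural sluggish start is really inhibition. Both "untreated" samples have been treated from within.

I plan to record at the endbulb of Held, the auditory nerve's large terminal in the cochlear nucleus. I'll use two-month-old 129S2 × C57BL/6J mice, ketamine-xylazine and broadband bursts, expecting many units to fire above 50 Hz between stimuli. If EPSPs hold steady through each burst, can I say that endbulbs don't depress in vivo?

My baseline also gets some of the treatment, which should narrow any contrast. Spontaneous spikes would be my released peptide or stowaway inhibitor, and I might mistake an already weakened synapse for a tireless one. I can only suspect that at the endbulb.

At the neighbouring calyx, though, these hybrids fire about twice as fast as C57BL/6J and barely depress further, probably because they are tonically depressed. Young adult C57BL/6J is the strain to use there, and cells below 20 Hz reveal most. No wash will remove ongoing spikes, so I'll pilot C57BL/6J at 30–60 days, check hearing, and plot depression against each cell's spontaneous rate. I'll claim nothing until I've examined endbulbs below 20 Hz separately.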